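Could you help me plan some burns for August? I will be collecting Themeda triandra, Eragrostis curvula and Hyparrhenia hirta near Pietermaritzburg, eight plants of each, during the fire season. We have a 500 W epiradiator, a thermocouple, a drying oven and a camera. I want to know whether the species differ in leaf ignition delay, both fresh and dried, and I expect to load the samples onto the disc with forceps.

Build a raised support before you collect. Leaves loaded directly onto that disc go up instantly, as informal observation shows, and you would have no delays to compare.

1. Clamp 2-mm wire mesh 1 cm above the silica. Set a vertical airflow of 0.1 m/s and check that the vacant mesh reads 370–400 °C.
2. Divide each plant's leaves. Seal one half and burn it within 48 hours, and give the other at least 48 hours at 70 °C.
3. Chop the leaves to 2 cm and weigh out 0.2 g per burn. Smaller loads can fail to light.
4. Film each burn on the mesh at 25 frames per second. Every frame between placement and first flame adds 0.04 seconds.

This arrangement works for fire-season South African grasses in both conditions. Anticipate something like one to four seconds, or 25 to 100 frames, with fresh leaves generally slower. Compare your three species separately for fresh and dried material, then take fresh minus dry for each plant to see how much of the difference is due to water.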